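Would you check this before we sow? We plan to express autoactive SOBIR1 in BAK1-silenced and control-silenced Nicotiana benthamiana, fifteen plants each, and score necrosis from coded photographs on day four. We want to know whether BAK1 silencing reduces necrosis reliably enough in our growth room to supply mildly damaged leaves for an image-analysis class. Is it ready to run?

Biased scoring is what most people would query, and coding the photographs takes care of that.

A knockdown does remove all of a protein's contributions together, which misleads whenever the outcome is pinned on just one. With this pair, silencing BAK1 lowers the amount of SOBIR1, even though inactivating SOBIR1's kinase raises it. Someone claiming that BAK1 relays the signal would therefore need dominant-negative variants and a measure of phosphorylation per unit of receptor.

You, however, are asking only whether the leaves are dependably less damaged. Your silenced plants may well contain less receptor, but a leaf spared for that reason is just as useful to the class as one spared by blocked signalling. Neither route changes your answer.

Run it as written, and compare the necrosis scores and their spread between the two groups.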